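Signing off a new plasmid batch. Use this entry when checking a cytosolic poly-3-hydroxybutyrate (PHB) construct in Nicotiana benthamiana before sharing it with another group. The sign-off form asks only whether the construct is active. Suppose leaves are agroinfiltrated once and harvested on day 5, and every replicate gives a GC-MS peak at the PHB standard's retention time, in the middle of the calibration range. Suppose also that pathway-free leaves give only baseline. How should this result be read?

Read it as evidence of an active construct. Early harvests mislead when they are blank, since a functional cytosolic pathway can have no detectable PHB on days 3–5. That is the case for which leaves are re-infiltrated on day 5 and kept until day 13. Here the polymer is already quantifiable, so the normal checks are sufficient.

1. Confirm that test and control leaves were of similar age and handled alike. This lets you attribute the difference to the pathway.
2. Confirm that 20–250 mg of tissue was extracted once with 4 mL methanol and twice with 4 mL ethanol, for one hour each at 55 °C. The washes remove soluble compounds that could otherwise be counted as polymer.
3. Check that the residue had four hours at 100 °C in 500 μL chloroform, 1.7 mL ethanol and 0.2 mL HCl, with 2 μL methyl 3-hydroxyvalerate. This breaks PHB into units suitable for GC and supplies the internal standard.
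4. Check that 4 mL of 0.9 M NaCl was added and 25 μL of the lower phase was silylated, because the derivatives to be measured come from that layer.
5. Divide the peak area at m/z 189 by the internal standard's area at m/z 203. The ratio corrects for differences in recovery and injection.
6. Convert the ratio with the pure-PHB calibration and divide by tissue mass, so that replicates can be compared.
7. Record the amount, its spread and the harvest day. Construct output and assay sensitivity may affect when PHB becomes measurable, and the recipients will need to know your conditions.

A later harvest might contain more polymer, but it would cost eight more days without changing the answer on the form. Mark the construct as active on the day-5 data and release the batch, with no second infiltration.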